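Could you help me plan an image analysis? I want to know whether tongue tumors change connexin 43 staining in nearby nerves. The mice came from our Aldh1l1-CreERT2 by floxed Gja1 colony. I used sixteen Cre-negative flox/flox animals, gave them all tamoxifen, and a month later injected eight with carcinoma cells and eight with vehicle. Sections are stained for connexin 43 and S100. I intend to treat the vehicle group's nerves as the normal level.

Most people would start by comparing mean nerve intensity between the tumor and vehicle groups, and that is the right analysis here.

Tongue nerves from this colony become a doubtful baseline when the animals carry Aldh1l1-CreERT2 and have been induced, because the driver can reach Schwann cells and lower a floxed protein there. Your animals are all Cre-negative. They have no recombinase for tamoxifen to activate, so there is no driver activity to map. Both groups also had the same tamoxifen exposure.

1. Code the slides so that whoever measures them does not know the group, as far as visible tumor allows.

2. Sample matching regions of the tongue. Decide beforehand how close to the injection site a bundle must lie, and use several spaced sections per animal.

3. Acquire all images with identical settings and without saturation. Include both groups in each session, along with a section lacking primary antibody.

4. Outline the glial area on the S100 channel with the connexin channel hidden, so that faint and bright bundles are equally likely to be included.

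5. Measure mean connexin 43 intensity inside each outline and subtract background. Choose background regions without specific staining, since tumor cells and epithelium can express connexin 43 themselves.

6. Average the bundles to obtain one value per mouse, giving eight values in each group.

7. Plot those values and report the difference with its confidence interval. Welch's t test is suitable if the values are not strongly skewed.

You can express the results relative to the vehicle mean, as you intended, and read a difference as a tumor-associated change in nerve staining.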